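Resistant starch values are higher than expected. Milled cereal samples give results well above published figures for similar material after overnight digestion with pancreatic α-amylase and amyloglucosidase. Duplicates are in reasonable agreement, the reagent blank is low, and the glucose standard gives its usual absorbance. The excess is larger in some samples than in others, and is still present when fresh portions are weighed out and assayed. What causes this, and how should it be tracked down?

Most likely, digestible starch is surviving the incubation, or its glucose is staying in the pellet. Check these in order:

- Weak α-amylase or poor mixing leaves starch undigested. Prepare fresh enzyme, confirm pH 6.0 and 37 °C, and shake tubes horizontally for the full 16 hours.
- Coarse particles shield starch, by different amounts in each sample. Remill to pass 0.5 mm.
- Poor washing carries glucose over. Resuspend fully in both 50% ethanol washes and drain well.

In one run, test a certified control and two high samples as usual, then with fresh enzyme, then with an extra wash, and include remilled portions of the samples. Whichever change removes the excess identifies the cause. If none does and the control is correct, run a second α-amylase lot beside yours. In wheat wholemeal at least, lots can give results differing twofold, with the shift varying between flours while controls pass. If the lots agree, measure amylose, since the values may be real.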